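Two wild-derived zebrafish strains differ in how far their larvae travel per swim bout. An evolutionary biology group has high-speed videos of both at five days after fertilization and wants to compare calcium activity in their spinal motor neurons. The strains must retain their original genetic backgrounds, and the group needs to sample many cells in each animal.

Preserving the backgrounds rules out crossing in a reporter, so selectivity must come from anatomy. A soma reports calcium only if indicator reaches it. AM dyes cross membranes and are trapped after esterases cleave them, so an opened cord could load indiscriminately. Intact muscle instead presents motor endings to the bath, and their axons probably convey dye inward. Skin is thus the only layer to remove, and cutting muscle risks breaking the path.

Accordingly, anesthetize each larva and peel both sides of its midtrunk. Mix 50 µg Calcium Green-1 AM with 20 µL Pluronic F-127:DMSO (1:4) and dilute fiftyfold into Ringer's. Give both strains an entire hour, protected from light, since briefer loading could hide cells. Rinse, immobilize with 0.1 mM α-bungarotoxin and withdraw anesthesia. Record nerve activity while imaging at roughly 20 Hz, then divide each background-subtracted fluorescence change by its resting value.

Plan on missing about one local motor neuron in six, with roughly one labeled cell in twenty off target and weak sensory uptake. The evidence is modest and assumes Calcium Green distributes like Rhod-2. Test your technique separately with Rhod-2 in larvae whose motor neurons express GFP.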